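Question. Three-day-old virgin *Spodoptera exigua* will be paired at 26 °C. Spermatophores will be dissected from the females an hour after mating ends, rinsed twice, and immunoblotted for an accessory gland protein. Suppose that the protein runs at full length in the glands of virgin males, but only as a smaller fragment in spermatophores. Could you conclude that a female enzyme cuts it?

Model answer. No. The two samples differ in two respects, since the protein has both left its source and entered a recipient. A change seen after such a transfer is easily credited to the new surroundings, although the donor may have sent along everything required. Here the protein meets the male's other secretions as well as the female's, so the blot could credit her with his work.

The missing sample is a spermatophore completed without her. One might expect an interrupted mating to yield only part of one, but a male of this species, once started, finishes it externally. At least one accessory gland protein is still cleaved in such spermatophores, which points to a male protease.

I would separate pairs gently five minutes into coupling, keep each male alive in a clean container, and collect his spermatophore when complete. After prompt snap-freezing and extraction with protease inhibitors, I would blot it beside virgin glands and natural spermatophores. The same fragment in the external sample would indicate male processing, although brief coupling could leave female traces.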